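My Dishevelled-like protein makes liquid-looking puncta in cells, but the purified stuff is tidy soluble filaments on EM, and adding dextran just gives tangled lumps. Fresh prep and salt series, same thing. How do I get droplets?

I'd try shortening the filaments. If yours has a DIX domain, head-to-tail polymerisation is what it should do, but dextran bundles long filaments into tangles. Droplets are more likely from short, exchanging polymers held together by weak crosslinks.

Make a version mutated on just one polymerisation face, using the published Dishevelled head or tail mutants as a guide, so that it caps the ends. The isolated mutant DIX domain should also work. Premix it with roughly 5 to 10 µM wild type at ratios from 1:20 to 1:1, allow an hour for exchange, then try 0, 2 and 5% dextran. Look for fusion, and check by EM or pelleting that the filaments really shortened. Too much cap will dissolve everything.

If you get short filaments but no droplets, you're probably missing the crosslinks. Make sure your construct includes the linkers, PDZ and DEP regions present in the cellular version, then titrate in a partner such as Axin. Phosphorylation is the other candidate, especially with bacterial protein, so try CK1 with magnesium and ATP against a no-ATP control.

While you're cloning, add labelled protein to concentrated cell extract. Droplets there would point to a missing cellular factor and give you a working assay to fall back on. Also check that the cellular puncta fuse and recover after bleaching at near-endogenous expression, since overexpression exaggerates Dishevelled puncta.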